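A label adds bulk or charge to whatever carries it, and can change that molecule's behaviour while the images still look right. Small proteins secreted by fungi are an example. Two relatives can do the same job, yet an identical tag spares one and disables the other, for unknown reasons. The disabled protein even reaches the correct compartment. Arriving in the expected place does not show that a labelled molecule acts like the original.

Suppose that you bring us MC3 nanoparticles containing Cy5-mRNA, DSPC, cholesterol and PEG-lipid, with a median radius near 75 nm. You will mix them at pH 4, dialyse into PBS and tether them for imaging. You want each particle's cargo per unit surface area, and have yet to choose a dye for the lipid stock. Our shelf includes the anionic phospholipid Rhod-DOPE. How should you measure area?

Any dye you choose will be a modified molecule trusted to follow unmodified ones, although added charge can give it different partners. Just as the fungal protein can reach its compartment without working there, Rhod-DOPE can reach the particle without staying beside DSPC in the shell. Any dye inside would exaggerate the area of large particles relative to small ones, understating their cargo per area.

The fungal case only gives grounds for checking, but in these particles the behaviour is known. Premixed Rhod-DOPE scales with volume, probably because MC3 is cationic during acidic mixing and draws it into the core along with the RNA. Cy5 divided by rhodamine is therefore nearly independent of size.

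We recommend a fluorescent PEG-lipid, which does report area. To confirm this in your batch, obtain radii from scattering in 0–30% iodixanol, calibrated with silica beads. Correct both scattering and fluorescence for the decay of any evanescent illumination, then plot log dye intensity against log radius and look for a slope near 2.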